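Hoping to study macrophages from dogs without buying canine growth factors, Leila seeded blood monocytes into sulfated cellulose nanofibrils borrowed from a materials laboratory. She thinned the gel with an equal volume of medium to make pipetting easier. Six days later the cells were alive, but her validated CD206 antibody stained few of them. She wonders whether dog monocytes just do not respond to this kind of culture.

Repeat the culture in 0.5% phosphorylated nanofibrils, barely diluted. For human monocytes, phosphate induces CD206 in most cells, carboxylate in about half as many, and sulfate hardly above background, so Leila's negative result says little about dogs. Thinning also softened her gel. She should use a positive-displacement pipette to mix 19 volumes of sterile gel with one of 10× PBS, then 20 volumes of that with one of concentrated cells. Transfer to dogs is unproven, so she should run a small pilot with unstimulated and cytokine-treated controls from each animal.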